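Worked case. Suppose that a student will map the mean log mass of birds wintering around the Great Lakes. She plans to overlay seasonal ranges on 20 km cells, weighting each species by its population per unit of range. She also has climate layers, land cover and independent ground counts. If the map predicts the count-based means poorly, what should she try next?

Her average rests on weights that are themselves rough predictions. Before refining any such correction, ask how much there was to correct. When the frequent and infrequent members of a collection have similar values, ignoring frequency costs little, while misjudging it can cost a lot.

Locally common winter birds are, on the whole, neither heavier nor lighter than rare ones. Her weights probably pull cells toward the masses of the wrong species. Building climate-based abundance models could waste months, since those weights often disappoint too.

She should first remove the weighting, because equal species weights usually match counts at least as well. Each cell then receives the simple mean of its species' log masses. Using identical species sets, she should regress both maps on effort-corrected means from widely spaced sites, compare R² and slope, and retain abundance weights only if they improve the validation.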